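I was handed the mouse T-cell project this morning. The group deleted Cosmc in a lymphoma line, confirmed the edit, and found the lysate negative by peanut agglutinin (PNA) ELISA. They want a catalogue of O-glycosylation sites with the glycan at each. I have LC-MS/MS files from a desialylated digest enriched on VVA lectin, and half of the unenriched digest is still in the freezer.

My first instinct is to search for Tn alone, but what did they actually delete? Cosmc is the chaperone, and the synthase gene C1galt1 is still there. Such cells can keep a little core 1 that MS sees and PNA does not. A search can only return glycans I allow.

So I will set both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable on Ser/Thr, with mixtures permitted and room to fill every site.

The existing files cannot establish absence, because VVA selects for Tn and may have left core 1 peptides behind. I will enrich the frozen half on Jacalin, which binds both, and run that too.

Experience elsewhere is mixed, so I need evidence from this line. For each candidate I want a precursor 162.0528 Da above its all-Tn counterpart, an oxonium ion at m/z 366.140, and electron-transfer fragments placing the glycan. Unplaced glycans get marked ambiguous.

I should also tell the group that any follow-up requiring no core 1 calls for a C1galt1 knockout, verified by MS.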